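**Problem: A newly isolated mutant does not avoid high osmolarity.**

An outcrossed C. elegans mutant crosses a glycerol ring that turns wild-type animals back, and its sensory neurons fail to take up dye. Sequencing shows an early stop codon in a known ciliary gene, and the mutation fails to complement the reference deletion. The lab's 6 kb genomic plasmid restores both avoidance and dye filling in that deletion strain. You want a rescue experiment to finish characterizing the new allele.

A quick verdict from one transgenic line could mistake array mosaicism for failed rescue, or a marker's effect on movement for restored avoidance. Replication and controls are what this experiment needs.

Construct length becomes a concern when a causal noncoding variant lies outside the gene, or when a small transgene corrects only some defects. Those cases call for overlapping fosmids with long flanks. Here the lesion is in coding sequence, and the 6 kb plasmid already corrects both phenotypes in a deletion strain. It therefore carries enough regulatory DNA, and ordinary plasmid rescue is appropriate.

1. Inject the plasmid with a fluorescent marker, using the concentrations that work for the deletion strain.
2. Establish at least three independent lines, plus marker-only controls.
3. Assay each line at least three times beside wild-type and mutant animals, scoring avoidance and dye filling separately.

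Recovery of both traits, together with the complementation result, confirms the assignment. If a defect persists, check array transmission and look for a second mutation in the new strain.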